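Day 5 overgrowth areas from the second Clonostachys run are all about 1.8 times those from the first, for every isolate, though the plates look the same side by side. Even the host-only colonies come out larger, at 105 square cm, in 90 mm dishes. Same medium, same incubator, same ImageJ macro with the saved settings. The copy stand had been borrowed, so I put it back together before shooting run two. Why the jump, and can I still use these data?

The camera almost certainly went back at a different height, while the macro kept the old scale. A 90 mm dish holds at most about 64 square cm, so 105 is impossible. Area goes with the square of magnification, so a 1.8-fold jump needs only about 1.34 times as many pixels per millimetre, which you'd get with the camera roughly a quarter closer. A changed zoom or image resolution would do the same. Dividing 105 by 1.8 gives 58 square cm, just right for a nearly full plate.

To confirm it, open one original image from each run and measure the dish diameter in pixels. The second should be about 1.34 times the first.

Your data are recoverable without reshooting. Calibrate run two from a ruler in the photos if there is one, or from the dish itself, measuring the same rim on a real dish with calipers because 90 mm is nominal. Enter that under Analyze, Set Scale, update any scale written into the macro so it doesn't overwrite yours, and rerun. Check run one the same way, and look over a few outlines, since pixel-based size filters or fixed selections may also need adjusting. Use the measured calibration rather than dividing by 1.8, which would erase any real difference between runs.

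If the dish is the same width in pixels in both runs, check the scale ImageJ actually applied, including a leftover Global setting, and whether the threshold is picking up background outside the dish.

Next time, include a ruler at agar height, calibrate every session, and mark the camera position on the column.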